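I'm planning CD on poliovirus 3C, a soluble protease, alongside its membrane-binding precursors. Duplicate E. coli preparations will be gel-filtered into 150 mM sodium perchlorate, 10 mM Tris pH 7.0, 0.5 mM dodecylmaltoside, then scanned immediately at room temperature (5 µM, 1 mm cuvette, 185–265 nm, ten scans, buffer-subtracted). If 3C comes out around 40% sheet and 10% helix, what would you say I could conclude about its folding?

Far-UV CD reports average backbone conformation, so I'd first ask what folded 3C should look like. It has a chymotrypsin-like fold, with two β-barrels and a little helix, which fits 40% sheet and 10% helix well.

Might the detergent be changing a normally soluble protein? At 0.5 mM, dodecylmaltoside is about three times its critical micelle concentration, but it is mild and nonionic, and generally leaves soluble folds intact. Substantial unfolding or detergent-induced helix would also move the spectrum away from the composition you describe. Keeping it in gives you a matched buffer for the precursors.

The optics look reasonable too. For a 20 kDa protein, 5 µM is about 0.1 mg/mL, which suits a 1 mm cell, and perchlorate is transparent in the far UV. The percentages will be approximate, as sheet estimates from CD always are.

So, with both preparations agreeing, I'd conclude that your 3C has the β-rich secondary structure expected of the properly folded protease, and is a sound reference for comparison with its precursors.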